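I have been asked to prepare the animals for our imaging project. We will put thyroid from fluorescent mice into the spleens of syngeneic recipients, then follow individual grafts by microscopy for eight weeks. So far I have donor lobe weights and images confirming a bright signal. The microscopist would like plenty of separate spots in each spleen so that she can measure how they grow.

I could give her more spots by mincing to 0.2 mm, and that would also shorten the path for oxygen. But she needs grafts that last two months, and fragments that small are liable to be gone in one. Blood flow returns after roughly two days in the spleen, so a thicker piece has only a brief shortage to endure. Every cut, meanwhile, tears follicles and capillaries, and a tiny piece probably has little unharmed interior left.

I will therefore cut each lobe into about three and trim to 0.7 mm, going no larger because the thin spleen could bleed. Each mouse gets 1.5 mg in 75–100 µL of 0.75% hyaluronic acid, which means only four to eight pieces. A 20G needle is about 0.6 mm inside, but the tissue deforms, so I need not trim further. Should pilot animals bleed, I will drop to 0.5 mm through 23G.

Experience elsewhere is mixed. Before committing the cohort, I will section pilot spleens at four weeks and check that the fluorescent spots contain intact follicles.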